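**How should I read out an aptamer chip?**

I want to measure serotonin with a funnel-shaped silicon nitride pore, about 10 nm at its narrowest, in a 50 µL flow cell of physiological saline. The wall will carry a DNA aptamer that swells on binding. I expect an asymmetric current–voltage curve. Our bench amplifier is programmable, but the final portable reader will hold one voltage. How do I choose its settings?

**Best answer**

You'll be reducing a change in several physical properties to a single number. Whenever two of those properties pull that number in opposite directions, a real response can disappear, so choose the operating point by how much the reading changes.

Swelling spreads out the DNA's charge, weakening rectification: the larger current falls and the smaller one rises. It probably also lets ions through the layer more easily, lifting both. On the high-current side you could therefore see next to nothing, and blame the attachment chemistry. That side is nearly unresponsive in conical pipettes, though the cancellation may be less complete with your geometry and surface.

Plan on the low-current branch, where both effects should raise the current, and confirm this on the bench before fixing the reader's voltage. Sweep from −0.5 to +0.5 V in blank saline and across a serotonin series. Identify the branches by current magnitude, because their signs depend on your wiring. Compare their fractional changes, and check that a scrambled-sequence chip stays flat. If the smaller current responds better, set the reader to about 0.5 V in that polarity.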